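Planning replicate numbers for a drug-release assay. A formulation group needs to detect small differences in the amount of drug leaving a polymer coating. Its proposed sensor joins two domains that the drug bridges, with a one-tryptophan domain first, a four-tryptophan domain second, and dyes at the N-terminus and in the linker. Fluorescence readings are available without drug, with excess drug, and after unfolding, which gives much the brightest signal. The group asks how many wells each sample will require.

Replicate numbers depend on the sensor's usable span, so settle the construct first. Call the three readings F0, Fsat and Fden, at equal sensor concentrations. The span is Fsat − F0. Using Fden − F0 would count quenching that the drug never releases and underestimate the wells needed.

A small value of (Fsat − F0)/(Fden − F0) shows that most quenching survives binding. The linker dye is a likely contributor, since two dyes may suppress each other in both states. Make a version with one N-terminal dye, followed through a short flexible spacer by the four-tryptophan domain, where contact quenching is more likely. This preference has a limited experimental basis, so compare both versions and keep the one with the greater span relative to noise.

Titrate that sensor and fit a four-parameter logistic curve. Read from it the signal difference, d, corresponding to the concentration difference of interest. With well-to-well standard deviation s, about 16(s/d)² wells per sample give 80% power at the 5% significance level. Halving the span at unchanged noise quadruples the wells required.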